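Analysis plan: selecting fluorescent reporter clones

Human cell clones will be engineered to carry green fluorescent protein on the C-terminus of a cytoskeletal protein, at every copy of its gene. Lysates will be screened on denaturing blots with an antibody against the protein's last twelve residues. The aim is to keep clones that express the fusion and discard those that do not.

Bands arise only when protein is present and the antibody binds it. In Plasmodium falciparum, serum against the protein MTRAP's tail misses its C-terminal degradation-tag fusion on denaturing blots. That need not carry over to our reporter, but a similar failure would make us discard good clones.

We will therefore probe replicate blots of parental and tagged lysates with the terminal antibody and a validated antibody against the fluorescent tag. The fusion should run about 27 kDa above the native protein and be absent from parental cells. If only the tag antibody reveals it, we will select clones with that antibody.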